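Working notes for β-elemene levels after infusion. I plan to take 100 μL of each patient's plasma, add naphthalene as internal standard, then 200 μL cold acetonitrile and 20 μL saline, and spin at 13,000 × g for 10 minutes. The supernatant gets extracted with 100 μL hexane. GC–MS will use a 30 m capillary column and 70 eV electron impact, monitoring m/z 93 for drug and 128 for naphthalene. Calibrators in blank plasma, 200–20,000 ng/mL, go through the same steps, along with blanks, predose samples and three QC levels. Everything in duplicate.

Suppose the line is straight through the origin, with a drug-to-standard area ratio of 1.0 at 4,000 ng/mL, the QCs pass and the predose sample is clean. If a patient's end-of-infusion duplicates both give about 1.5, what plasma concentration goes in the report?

Report 6,000 ng/mL, equivalent to 6.0 μg/mL. The line passes through the origin, so the concentration is 4,000 × (1.5/1.0). This is comfortably inside the 200–20,000 ng/mL range, and the duplicates agree.

No dilution or recovery factor is needed. The calibrators are defined by their concentration in plasma and pass through the same precipitation and hexane extraction as the patient samples, so those volume changes and losses are already built into the slope.

Could material extracted from plasma change the drug's signal? To bias this result, it would have to alter the drug-to-naphthalene ratio differently in the patient's plasma than in the calibrator plasma. There is little reason to expect that here. Protein precipitation and hexane extraction leave proteins, salts and most polar material behind, and the column separates these volatile compounds from the much heavier lipids. Electron impact is also far less prone to ion suppression than electrospray. Matrix can enhance GC responses by masking active sites in the inlet, but both compounds are hydrocarbons with little affinity for those sites, and the plasma calibrators would share any such effect.

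The passing QCs support the calibration, while the clean predose sample shows that this patient's plasma contributes no background peak at the drug's retention time.

The entry for this patient is an end-of-infusion plasma β-elemene concentration of 6,000 ng/mL, as the mean of duplicate determinations.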